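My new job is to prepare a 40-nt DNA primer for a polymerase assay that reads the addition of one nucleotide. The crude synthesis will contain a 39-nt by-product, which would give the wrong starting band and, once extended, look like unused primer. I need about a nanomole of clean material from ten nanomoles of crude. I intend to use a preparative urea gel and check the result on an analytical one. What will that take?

I should first decide whether the gel is worth the time. For short single strands about 20 nt apart, it often isn't. Standard SPRI beads can't resolve them, but choosing the right isopropanol concentration at 7.5% PEG captures the longer strand and leaves most of the shorter behind. My strands differ by one nucleotide, so they would bind almost identically. I need the resolution of PAGE.

1. I will cast a long 15–20% polyacrylamide gel with 7 M urea in TBE, wearing gloves for the acrylamide, and pre-run it until it is warm.

2. I will save a little crude oligo for comparison, mix the rest with formamide loading buffer, and heat it at 95 °C for three minutes.

3. After flushing urea from the wells, I will spread the sample across several wide lanes. This matters most, because an overloaded band will swallow its neighbour.

4. I will run the oligo at least two thirds of the way down, following tracking dyes in a spare lane.

5. I will locate the main band by brief UV shadowing and cut it out with a clean blade. The 39-mer runs just below, so I will leave the lower edge behind. I have enough crude material to accept that loss.

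6. I will crush the slice, soak it overnight in buffered salt solution with EDTA, and filter out the gel pieces.

7. I will precipitate the DNA with ethanol, rinse the pellet, redissolve it and measure absorbance at 260 nm.

8. Finally, I will run purified and crude samples side by side, using detection as sensitive as the assay's. If the lower band is still visible, I will repeat with a lighter load and a narrower cut.

The original plan fits the job, so I will book the long gel apparatus.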